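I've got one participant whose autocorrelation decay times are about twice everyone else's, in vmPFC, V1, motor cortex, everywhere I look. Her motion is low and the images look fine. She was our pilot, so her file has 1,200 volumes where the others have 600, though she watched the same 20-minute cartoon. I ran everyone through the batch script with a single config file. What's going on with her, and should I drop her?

Keep her. Almost certainly, your script is using the wrong TR for her scan. Twenty minutes in 1,200 volumes means a TR of 1 s, while everyone else's is 2 s. If the shared config assumes 2 s, each of her lags is counted as twice its real length, doubling decay times everywhere.

Confirm the TR in her original DICOMs or JSON sidecar, then rerun her from the start with the correct TR and slice timing. Simply halving her results isn't enough, because temporal filtering and any stimulus alignment will also have been wrong. Have the script read those settings from each participant's sidecar from now on.

For the group comparison, take every second volume of her correctly preprocessed series and estimate decay at a TR of 2 s, so that everyone is fitted at the same lags. Avoid averaging pairs of volumes, which smooths the data and can inflate autocorrelation.

She should then land near the others. Her faster protocol may also have used a different multiband factor, flip angle or voxel size, so compare the settings and report the results with and without her. I'd exclude her only if those differ substantially, giving the acquisition mismatch as the reason.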